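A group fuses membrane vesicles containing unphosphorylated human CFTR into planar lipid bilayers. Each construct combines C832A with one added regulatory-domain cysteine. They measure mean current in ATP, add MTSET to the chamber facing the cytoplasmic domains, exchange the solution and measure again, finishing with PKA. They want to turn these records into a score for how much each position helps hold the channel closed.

Begin with the leak-subtracted mean current, I = N × i × Po, where N is channel number, i is unitary current and Po is open probability. Provided no more vesicles fuse, N cancels in F = I(after MTSET)/I(ATP alone).

What remains includes every action of the reagent on the protein. C832A retains native cysteines, and MTSET can persistently double or triple its current with no added site. Comparing F with one would therefore credit even irrelevant positions.

Assuming the effects multiply, F(mutant) ≈ F(parent) × site effect. Record C832A alone in separate bilayers under the same protocol, and score each position as F(mutant)/F(parent). Accept only scores significantly above one. Against a parent that triples, an eighteenfold rise would score six, while a tripling would score one.

Also report A = I(after MTSET)/I(after subsequent PKA). General potentiation enters both terms and should roughly cancel.

The division becomes unreliable with MTSES, which strongly and irreversibly inhibits the parent at just 50 µM, so leave it out. This behavior is known from patches and is not consistent across labs, so verify it in your bilayers.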